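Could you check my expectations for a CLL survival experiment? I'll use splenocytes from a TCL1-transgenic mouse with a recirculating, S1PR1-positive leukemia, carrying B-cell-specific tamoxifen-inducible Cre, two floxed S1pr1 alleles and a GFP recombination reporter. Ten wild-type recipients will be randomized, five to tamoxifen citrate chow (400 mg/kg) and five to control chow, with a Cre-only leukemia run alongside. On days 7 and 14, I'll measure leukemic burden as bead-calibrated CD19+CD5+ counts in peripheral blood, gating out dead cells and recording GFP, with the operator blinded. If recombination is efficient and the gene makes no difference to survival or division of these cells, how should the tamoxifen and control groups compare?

Your blood count depends on where the cells are as well as how many exist. S1PR1 is the receptor lymphocytes use to follow the S1P gradient out of lymphoid tissue. After deletion, your recirculating leukemia cells should still enter nodes and splenic white pulp but leave poorly. Recirculation takes roughly hours to a day, and blood holds only a small share of the total, so redistribution could lower counts severalfold within days of receptor loss.

Tamoxifen, reduced feeding and Cre toxicity could also lower burden, but your Cre-only leukemia should reveal those effects. It retains S1PR1, so it cannot control for trapping.

Even with unchanged survival and division, expect substantially fewer circulating CD19+CD5+ cells with tamoxifen, probably by day 7 and more clearly by day 14. The remaining blood cells may be enriched for GFP-negative escapers, which would look just like selective killing. To test survival, take absolute leukemic counts and GFP fractions from spleen, nodes, marrow and peritoneum, with cleaved caspase-3 and EdU measurements. Preserved total burden, with GFP-positive cells retained in lymphoid tissue, would indicate redistribution.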